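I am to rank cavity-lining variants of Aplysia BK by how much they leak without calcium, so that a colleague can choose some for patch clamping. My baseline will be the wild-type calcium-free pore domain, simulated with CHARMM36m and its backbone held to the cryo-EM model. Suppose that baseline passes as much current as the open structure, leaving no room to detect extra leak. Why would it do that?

It would do that because I was holding it. Restraints on this pore prevent the inner helices from shifting together and pointing hydrophobic side chains inward, so the cavity stays wet and conducts. Without them, it loses most of its water and about ninety percent of its current. That much is established in simulation. Whether the shift is real gating, or comes from the force field or the missing sensors, is unresolved.

My ranking needs that freedom, since variants with smaller or charged lining residues can stay wet after release. A restrained baseline would conceal the contrast.

Wild type, every variant and an open control will all get 50 ns with restraints, followed by 200 ns without restraints or voltage. Then I will collect current and cavity water from ten free replicas of at least 0.5 µs at 300 mV in 1 M potassium. Throughout, dummy atoms will weakly repel only lipid tail carbons from the cavity. I will shortlist the variants by their released current relative to released wild type.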